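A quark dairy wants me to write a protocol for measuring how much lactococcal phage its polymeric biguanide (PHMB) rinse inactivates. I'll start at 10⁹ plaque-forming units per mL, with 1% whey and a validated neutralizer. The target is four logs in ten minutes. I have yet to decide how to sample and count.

Running out of detection range is the usual fear, but that starting titer leaves ample room. The weaker link is that my signal looks alike whether one individual or a huddle produces it, so huddling reads as disappearance. Microscopists face this when several fluorescent nanoparticles blur into one spot and get counted once. My spots are plaques, and undercounting survivors could pass a rinse that leaves the starter cultures at risk.

Because PHMB can stick phages together without breaking them, good neutralization doesn't make plaque loss proof of kill. I'll specify samples before addition and at 2, 10, 20 and 30 minutes, each diluted straight into neutralizer, 50-fold, and plated as a full tenfold series. Counts must track dilution, and titers mustn't rise beyond water-control scatter. If either condition keeps failing, I'll give only minimum survival. If both hold, I'll report the drop in plaque-forming units and request electron microscopy, looking for empty heads and broken tails.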